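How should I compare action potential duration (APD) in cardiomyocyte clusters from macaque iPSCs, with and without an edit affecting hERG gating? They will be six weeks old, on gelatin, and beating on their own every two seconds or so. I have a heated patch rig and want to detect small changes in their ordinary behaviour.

Think carefully before fixing their rate, because a condition imposed for measurement can alter the quantity measured. Bacteriologists meet this when the excess metal used to chase out a tracer slows its exit, possibly by inhibiting the cells.

Your imposed condition would be pacing. In human clusters it can hide APD differences, probably by firing cells before their late-diastolic voltages separate. I would suspect the same false negative in macaque cells.

To check, record two spontaneous minutes without holding current. Analyse APD, take-off potential and upstroke velocity, comparing similar cycle lengths. Then pace at 1 Hz and slower if possible, as fast rates selectively lose long-APD clusters. If pacing masks your effect, the APD and take-off gaps should narrow when you switch it on.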